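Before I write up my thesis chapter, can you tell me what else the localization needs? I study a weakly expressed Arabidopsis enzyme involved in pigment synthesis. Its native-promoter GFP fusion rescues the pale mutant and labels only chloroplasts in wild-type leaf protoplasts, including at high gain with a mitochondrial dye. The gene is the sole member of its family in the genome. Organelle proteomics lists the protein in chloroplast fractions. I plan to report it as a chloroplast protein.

Your planned reading is sound. Wild-type imaging can miss a compartment when a scarce protein shares its job with a more abundant paralog, particularly one that occupies an additional organelle. That situation calls for imaging in the paralog's knockout. Your gene has no other family member, so that concern does not arise, and you can finish with the ordinary workflow.

Repeat the native-promoter transfection in a few independent wild-type preparations and image about 24 hours later. Set the background with dye-only cells, making sure that chlorophyll fluorescence is not being counted as GFP. Assess overlap in single optical sections, because projections can superimpose separate organelles. Record the fraction of expressing cells with chloroplast signal in each preparation.

In the chapter, show the individual channels and the merge, and state the promoter, genotype and cell type. Mention the rescue as evidence that the tagged enzyme works, and the proteomics as independent support for its location. You can then write that the enzyme localizes to chloroplasts in leaf protoplasts, with no signal detected elsewhere.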